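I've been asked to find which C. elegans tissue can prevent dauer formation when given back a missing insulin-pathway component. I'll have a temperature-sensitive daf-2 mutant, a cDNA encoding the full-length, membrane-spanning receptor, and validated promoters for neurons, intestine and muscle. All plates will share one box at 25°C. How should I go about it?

Temperature drift is the usual dauer worry, but sharing a box exposes every strain to it alike.

If I restore the gene tissue by tissue, I'll be assuming that its product works where it's made. That can fail when a protein leaves the cell. The convertase EGL-3, for instance, can suppress dauers from intestine although its key substrates are detected only in neurons, possibly because it's secreted. Labs get mixed results on distant rescue, so with a convertase I'd check by tissue-specific removal.

My protein, though, is anchored in the membrane. A receptor made in muscle can't go and receive insulin on an intestinal cell, so rescue will identify a tissue where it's sufficient.

Ordinary tissue-specific rescue will do. I'll put the cDNA under each promoter, score dauers in independent lines beside their non-transgenic siblings, and read the results at face value.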